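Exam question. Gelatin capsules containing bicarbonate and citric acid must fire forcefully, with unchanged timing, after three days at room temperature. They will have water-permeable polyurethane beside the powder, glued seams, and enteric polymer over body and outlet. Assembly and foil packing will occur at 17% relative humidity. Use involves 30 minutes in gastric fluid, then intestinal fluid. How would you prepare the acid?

Model answer. Rupture in gastric fluid is a risk after about an hour, but exposure here is half that. The subtler issue is that stabilizing a propellant slows it, giving a water-sensitive closure longer to decay. In lacquered capsules with bare outlets, removing the acid's crystal water cuts burst pressure by about 60%, probably through such softening.

For that to happen, liquid must reach the outlet while pressure develops. Here the enteric layer stays intact in acid and shelters the gelatin, while the polyurethane admits water to the powder. Ordinary drying is therefore appropriate, and keeps the timing steady. Vacuum-dry the acid at 55 °C for three nights and assemble as described.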